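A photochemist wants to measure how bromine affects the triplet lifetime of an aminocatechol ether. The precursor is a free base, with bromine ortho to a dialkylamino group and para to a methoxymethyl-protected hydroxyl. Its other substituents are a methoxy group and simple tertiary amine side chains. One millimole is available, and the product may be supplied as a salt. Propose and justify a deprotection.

Model answer. The usual concern, that acid will cleave some other protecting group, does not arise because the precursor has only one.

The important feature is that a strongly activated molecule must pass through reactive conditions before being measured. Such conditions may detach or exchange additional pieces, leaving less of the intended species and more of its near relations. Mass spectrometry offers an illustration, since surfactants with one sugar can register as having two, probably through sugar transfer within the instrument.

Here the transferable piece is the very atom under study. With this substitution pattern, methanolic HCl can give both debrominated arene and aryl chloride. The photochemist would measure a mixture partly lacking the heavy atom and could underestimate its influence. The proposed mechanism is protonation at the brominated carbon, followed by halide carrying bromine away. Chloride then produces a chlorinating mixture, whereas bromide produces bromine, which can regenerate the desired compound.

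The acid should therefore be HBr, matching the ring halogen. Dissolve the precursor in 10 mL of dry methanol at −60 °C and add 0.30 mL of acetyl bromide slowly, since HBr forms exothermically. Stir cold for 30 minutes and at room temperature for about 12 hours. Confirm conversion, evaporate under vacuum to the hydrobromide, and check by LC-MS for ions 78 and 44 units below the bromine-79 product.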